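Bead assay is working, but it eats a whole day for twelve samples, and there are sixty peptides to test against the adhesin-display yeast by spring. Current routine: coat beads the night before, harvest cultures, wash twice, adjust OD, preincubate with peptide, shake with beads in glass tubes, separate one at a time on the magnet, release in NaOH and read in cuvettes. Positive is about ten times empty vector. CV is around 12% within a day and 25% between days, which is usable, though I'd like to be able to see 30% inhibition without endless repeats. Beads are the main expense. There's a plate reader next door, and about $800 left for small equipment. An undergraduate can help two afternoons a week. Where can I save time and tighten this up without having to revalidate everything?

Keep the binding step in glass tubes and batch everything after it. Buy a multi-tube magnetic rack and a repeating pipette, then read the NaOH eluates in a 96-well plate. Reading two runs in both plates and cuvettes should be enough to bridge the methods.

Coat beads in one weekly batch, after checking that they store well, and standardise culture age. Keep both washes, but spin and resuspend identically every time, since that handling can raise binding by force-sensitive adhesins such as Als5p. Express results against same-day vehicle controls, with empty vector subtracted, to remove much of the between-day variation. The undergraduate can prepare beads and peptide dilutions.

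Screen all sixty at one concentration in duplicate, with four vehicle tubes per run. At a 12% CV, 30% inhibition is about three standard errors. Retest anything above 20% on two further days. Ten peptides per run finishes the first pass in six runs.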